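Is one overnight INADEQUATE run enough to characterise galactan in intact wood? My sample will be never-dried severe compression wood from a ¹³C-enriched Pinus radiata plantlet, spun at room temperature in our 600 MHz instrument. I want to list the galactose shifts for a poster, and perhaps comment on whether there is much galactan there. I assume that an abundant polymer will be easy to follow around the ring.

Your poster would have gaps in its table and might call an abundant polymer scarce. INADEQUATE picks out roughly two carbons in six for galactan in this tissue, whichever way you polarise it, so a disappointing spectrum is no evidence of low content.

Prepare labelled opposite wood too. Run 2D CP-PDSD (proton-driven spin diffusion with cross polarisation) on each sample, mixing for 30 ms and keeping every setting the same. Extract the 78.5 ppm rows for the backbone and the 69.5 ppm rows for terminal residues. Scale the opposite-wood data so that the 89 ppm cellulose signals agree, and subtract them from the compression-wood rows. Then nudge the scaling both ways, keeping only complete galactose patterns that do not move. You will get all the shifts of both residue types, although the peaks will be wide.

Those peak sizes won't tell you how much is there, as CP is biased towards rigid material and the reference also contains galactan. Put the difference slices on your poster, and base any comment about abundance on sugar analysis.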